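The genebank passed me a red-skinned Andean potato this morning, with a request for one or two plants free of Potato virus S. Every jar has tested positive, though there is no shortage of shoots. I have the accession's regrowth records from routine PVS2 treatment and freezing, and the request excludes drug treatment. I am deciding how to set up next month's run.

Good regrowth after freezing says little about virus loss, because whatever protects the meristem probably protects its infected neighbors as well. Those records therefore point me toward the wrong exposure. I need one so long that only three to five tips in a hundred make shoots.

Could I get there faster by skimping on PVS2? That would lower recovery, but I should expect infected survivors, just as I would from a middling overdose or a prolonged bath with no freeze. Severe solution stress and freezing seem to be needed together, although the mechanism is unproven.

I will bracket 135 minutes at 22°C with 120 and 150, freeze all three sets, and adopt whichever leaves a few percent with organized shoots. If I assume a clean yield of 1.5% per tip, a 95% chance of any success takes ln(0.05)/ln(0.985), or about 200 tips. I will cut 300, because the basis for that yield is weak. My own check will be RT-qPCR on everything at three months, repeated on negatives after three months in greenhouse pots.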